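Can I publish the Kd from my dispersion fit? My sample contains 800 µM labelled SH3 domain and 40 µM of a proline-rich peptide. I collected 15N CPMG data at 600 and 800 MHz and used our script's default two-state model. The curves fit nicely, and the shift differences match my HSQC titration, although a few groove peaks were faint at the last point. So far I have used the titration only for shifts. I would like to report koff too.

Not yet, because those faint peaks may mean that the complex exchanges between conformations, raising its R2. If your script gives free and bound protein the same R2, it compensates by lowering the bound population, pB. Kd can come out around tenfold too high with good curves and correct |Δω|. That size rests on one domain, so test your own.

First check whether incomplete saturation explains the faintness. Then get Kd from fast-exchanging titration peaks under matching conditions. With total protein P, total peptide L and S = P + L + Kd, fix pB = [S − √(S² − 4PL)]/(2P). If Kd were 50 µM, your pB would be 0.047.

Refit both fields with the Bloch-McConnell equations, floating separate free and bound R2 values per residue and field, one shared kex, and each residue's |Δω|. The fit should be at least as good, keep the shift agreement, and put large bound R2 values at your faint peaks. Publish the titration Kd, and give koff = (1 − pB)kex from both models.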